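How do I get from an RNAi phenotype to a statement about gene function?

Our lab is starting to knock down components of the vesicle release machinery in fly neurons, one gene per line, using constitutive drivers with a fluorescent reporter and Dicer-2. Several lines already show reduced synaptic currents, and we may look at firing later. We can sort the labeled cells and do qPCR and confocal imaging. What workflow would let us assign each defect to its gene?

Best answer: Most people confirm that the target is down and that predicted off-targets are not, but this leaves the rest of the release machinery unexamined. Partners can decline too, possibly through coordinated regulation. In larval motor neurons, an Rbp hairpin can cost you about half of unc-13 mRNA, reduce cac and Rim, and remove nearly as much Unc-13A protein as direct silencing. You could easily credit one gene with the work of several.

1. Above all, assay each target together with all close partners that could give the same defect. For Rbp, prioritize unc-13, followed by cac and Rim, then stj. Do this for every line, because the effects can be one-way.

2. For the firing work, include Shaker, Shab, Hk, qvr and SKIP, which may drop by one to two thirds. Use eag or para to check for an across-the-board decline.

3. Quantify reporter and Dicer-2 transcripts separately, as one can vary without the other.

4. Sort control neurons sharing the driver, transgenes and insertion site, preferably with a non-targeting hairpin. Put a direct knockdown of the leading partner through the same panel to gauge the size and reciprocity of the effect.

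5. Work out Q = E^(control Ct − knockdown Ct), where E is fold amplification per cycle. With αTub84B and EF1α as stable references, normalized expression is Q(gene)/√[Q(αTub84B) × Q(EF1α)]. Set replicate numbers from your biological variance so that a 30–50% decrease is resolvable. Don't impose a rigid knockdown cutoff, since moderate mRNA loss can go with a large functional deficit.

6. Declare a partner spared only when its confidence interval rules out a meaningful fall. Verify losses with antibodies, totaling the signal in each Brp-labeled active zone.

7. Label any line with partner loss a combined perturbation. Seeing the same loss with a mutant or non-overlapping hairpin argues against off-target silencing. Restoring the partner, or using a manipulation that spares it, separates the contributions.

Support for all this comes from one neuron class, without rescue. Changes common to all your lines could also reflect background or RNAi itself, which makes that control hairpin valuable.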